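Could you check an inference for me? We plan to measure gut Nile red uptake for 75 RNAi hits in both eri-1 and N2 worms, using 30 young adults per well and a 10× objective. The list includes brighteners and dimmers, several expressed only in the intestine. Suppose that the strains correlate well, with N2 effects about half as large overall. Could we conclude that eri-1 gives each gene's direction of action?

You would be using an overall trend to vouch for every member of a list, across a change in sensitivity. Heightened sensitivity may exaggerate most responses while redirecting a few, and the majority will still produce a handsome correlation. Your eri-1 worms undergo deeper knockdown, in more tissues, and either difference might redirect a response, although neither has been shown to be the reason. You could end up calling a negative regulator positive.

Conclude only that most hits agree. An enhanced strain isn't a scaled-up N2, and you should anticipate a few real reversals, including among the intestinal genes. Plot N2 against eri-1 as log2 ratios to each strain's empty vector, draw the identity line and both zero axes, and examine the two quadrants where signs disagree. Where a gene's two confidence intervals fall on opposite sides of zero, repeat it independently and check the images for small, arrested or damaged animals. Next, dilute its RNAi bacteria with empty vector in eri-1. A switch to the N2 direction would favour depth, and otherwise you should compare intestinal with neuronal knockdown. Assign that gene a direction only after checking a mutant allele or tissue-specific rescue.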